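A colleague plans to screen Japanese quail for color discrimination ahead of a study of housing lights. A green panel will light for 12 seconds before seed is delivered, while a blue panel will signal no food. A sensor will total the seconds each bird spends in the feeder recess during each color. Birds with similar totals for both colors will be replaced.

The sensor keeps only total seconds, so a prompt visit and a late one of equal length look identical. In rats, that loses real learning: some distinguish food cues in entries or latency and scarcely in time, while others do so in time but not entries. Quail may or may not behave likewise, and a pilot can tell.

The essential change is to timestamp every entry and exit and report count, percent time and latency together. Late in the pilot, calculate each bird's color differences separately for odd and even trials. If no conflict repeats, time remains the screening measure.

If some birds twice show nothing in one measure while discriminating in another, standardize count, time and 12 minus latency within each bird. Use their mean as a supplement, unless a per-bird first principal component separates the colors better. Any later difference between housing groups would need a separate learning test before being credited to ability or response style.

I recommend reprogramming the logger and running the pilot before any bird is replaced.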